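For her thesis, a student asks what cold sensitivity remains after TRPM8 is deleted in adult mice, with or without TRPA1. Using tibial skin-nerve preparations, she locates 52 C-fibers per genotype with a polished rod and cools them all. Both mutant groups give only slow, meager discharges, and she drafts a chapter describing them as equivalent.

1. Only 52 units per genotype were sampled, all by touch. What could be missing?

Strong cold responders, even mechanosensitive ones, could number up to about 3/52, or 6%, and distinguish the mutants.

2. What should she add?

She should hover ice over skin held at 33–35°C, without contact, in every genotype. She should screen at least 100 filaments per mutant and characterize brisk responders with controlled cooling.

3. Which sample gives the percentage of responders?

Only the rod sample does, because ice preferentially finds vigorous fibers.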